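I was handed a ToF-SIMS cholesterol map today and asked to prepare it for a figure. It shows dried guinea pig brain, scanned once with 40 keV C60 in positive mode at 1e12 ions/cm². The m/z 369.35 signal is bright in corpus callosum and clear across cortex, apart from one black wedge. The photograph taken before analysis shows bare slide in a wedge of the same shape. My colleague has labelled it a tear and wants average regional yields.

I will register the photograph to the ion map and mask the wedge as missing tissue. It was bare before the beam touched it, so my colleague's reading is right.

Dark cortex would worry me if the tissue were intact. Ar/CO2 can nearly lose grey-matter cholesterol despite its gentleness, because counts depend on ejection and ionisation as well as survival. C60 at 40 keV gives more signal than Ar/CO2, yet some labs nearly lose grey matter with C60 too. In that situation I would ask for a spare section to be run with water clusters. Here, all the cortex that is present gives a clear signal, and no beam could recover tissue from a gap.

I can therefore do the ordinary analysis. I will place about five areas in intact cortex and five in corpus callosum, keeping away from the torn edge. For each, I will divide counts by the product of dose and area, then average by region. The caption will identify the tear and describe the values as ion yields. I do not need more instrument time.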